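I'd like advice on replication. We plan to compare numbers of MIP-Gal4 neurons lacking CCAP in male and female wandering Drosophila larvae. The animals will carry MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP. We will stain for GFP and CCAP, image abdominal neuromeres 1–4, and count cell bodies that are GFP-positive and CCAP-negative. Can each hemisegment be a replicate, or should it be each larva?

Before choosing a unit, I checked whether your count relies on a repressed signal really being zero. Repression often lets some expression through, sensitive detection makes it visible, and replication cannot average away the resulting excess. CCAP-Gal80 does allow some MIP-Gal4 activity in these segments, unlike Burs-Gal80 or Pburs-Gal80, so a count of all green cells could run high.

However, the escaping cells could only mislead you by entering the tally. They contain CCAP, and your scoring rule rejects them however green they are. Keep your genotype and staining as planned.

Use the larva as the replicate, because hemisegments from one animal are not independent. Sum the counts over the four neuromeres, and compare those totals between the sexes.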